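Mapping a visual neuron with flickering bars is supposed to tell you why it prefers one direction of motion. But every bar excites many overlapping inputs, and you record their sum. Differences in the patches of scene that those inputs cover can disappear, even though models show that they can generate the preference. Add unlike contributions together, and what distinguishes any of them gets washed out.

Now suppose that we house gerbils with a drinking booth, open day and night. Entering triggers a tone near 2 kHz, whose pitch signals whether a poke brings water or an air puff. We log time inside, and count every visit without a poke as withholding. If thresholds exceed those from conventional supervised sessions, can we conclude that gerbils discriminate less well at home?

Notice that we have built another sum. Our withholding rate is the neuron's output, and the different sorts of visit are its hidden inputs. Mice make many lightning visits, probably with no intention of drinking. If gerbils do too, we'll record false alarms that involved no judgement of pitch. Down goes d′, up goes the threshold, and we blame the animal for our bookkeeping.

So you can't conclude that yet. Check by plotting how long safe visits last, with and without pokes. If a sharp, brief, pokeless peak appears, draw your cutoff around it, without borrowing a number from mice. Discard shorter visits for both tones alike. And since a gerbil may also bolt precisely because it recognises the punished tone, show the thresholds both before and after filtering.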